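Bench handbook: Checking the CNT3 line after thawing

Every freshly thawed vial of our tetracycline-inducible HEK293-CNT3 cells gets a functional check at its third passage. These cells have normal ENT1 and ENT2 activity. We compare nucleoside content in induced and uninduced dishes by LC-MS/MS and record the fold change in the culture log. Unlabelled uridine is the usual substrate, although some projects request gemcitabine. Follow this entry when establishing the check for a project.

1. Begin uridine assays with 50 nM NBMPR. Broader blockade with dipyridamole boosts induced signal but can roughly quadruple controls, narrowing the ratio.
2. Also run 5 µM dipyridamole and no inhibitor, because this guidance rests on one cell system.
3. Pair each condition with substrate-free blanks. Elevated blanks suggest trapped cellular uridine, though that cause is unproven.
4. Select by induced/uninduced ratio, since that is what we log. Avoid blank subtraction, which destabilises it.
5. Repeat whenever the substrate changes, because gemcitabine controls can stay low under dipyridamole, making it preferable there.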